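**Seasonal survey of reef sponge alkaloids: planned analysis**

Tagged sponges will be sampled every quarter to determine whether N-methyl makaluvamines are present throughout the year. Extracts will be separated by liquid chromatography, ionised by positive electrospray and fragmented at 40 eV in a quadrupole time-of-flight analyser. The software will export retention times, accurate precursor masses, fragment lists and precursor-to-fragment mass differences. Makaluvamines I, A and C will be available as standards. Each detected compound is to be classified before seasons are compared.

**Classification rule.** A compound will be scored as N-methylated when its precursor formula and complete fragment spectrum both match an N-methyl reference. Losses of •CH₃ (15.0235 Da) or CH₄ (16.0313 Da) will not decide the score, because methyl-free makaluvamine I undergoes both in this type of acquisition. Scoring by those losses could make a season with only unmethylated alkaloids appear positive.

**Standards.** We will calibrate, estimate mass bias from known compounds, and acquire all three standards with the survey settings. The expected precursors are m/z 188.0818 for I and 202.0975 for the methylated A and C. In the spectrum of I, we will seek the •CH₃ and CH₄ products at 173.058 and 172.051. Accuracy must suffice to tell them from the NH and •NH₂ products at 173.071 and 172.063.

**Reporting.** Methyl-loss peaks will remain in the spectra used for matching. Each quarter's compounds will be listed as N-methylated, methyl-free or unassigned. Those whose sole evidence is methyl loss will enter the third category and will not count towards the presence of N-methyl makaluvamines.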